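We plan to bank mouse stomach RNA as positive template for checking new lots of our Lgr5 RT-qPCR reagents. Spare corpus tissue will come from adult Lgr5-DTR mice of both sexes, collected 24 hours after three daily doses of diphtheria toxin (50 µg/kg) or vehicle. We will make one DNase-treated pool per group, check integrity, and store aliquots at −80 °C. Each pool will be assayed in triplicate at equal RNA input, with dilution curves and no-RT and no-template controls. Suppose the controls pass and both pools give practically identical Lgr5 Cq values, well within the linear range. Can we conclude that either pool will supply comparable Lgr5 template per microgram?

We start with the surprise: diphtheria toxin should kill Lgr5-expressing cells in these mice, so we might have expected a later Cq from the treated pool. Equal values could reflect poor ablation, expression in surviving or regenerating cells, or a shift in the other cells contributing RNA. Those possibilities would matter in an ablation study. For a reagent control, however, we need only amplifiable template in the tube, whichever cells supplied it.

So we ask whether the match could be an artefact. Genomic DNA could give both pools the same signal, but DNase treatment and clean no-RT controls dispose of that. The no-template controls exclude contaminated reagents. Inhibition could make a richer pool look poorer, but it would ease on dilution and distort that pool's curve. We have also checked integrity, matched the input and stayed well within the linear range, so neither degradation nor an assay floor is a plausible explanation.

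Could we be amplifying an unrelated transcript? That would deserve attention with untested primers, but we are checking new lots of our existing Lgr5 assay, in a tissue known to express the gene. An ablation whose success we never measured is weak grounds for doubting that assay.

Finally, sex, individual variation and stray antral tissue could all alter Lgr5 abundance, and one pool per group gives us no biological replication. That prevents us from generalising to future collections. But these two pools are the very materials we will store, and those influences are already included in their measured values. Technical triplicates are the appropriate replication for comparing them.

We can therefore conclude that the two pools supply comparable amplifiable Lgr5 template per microgram, within the precision of the assay. There is little risk in using either for lot checks, and we can bank them as planned.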